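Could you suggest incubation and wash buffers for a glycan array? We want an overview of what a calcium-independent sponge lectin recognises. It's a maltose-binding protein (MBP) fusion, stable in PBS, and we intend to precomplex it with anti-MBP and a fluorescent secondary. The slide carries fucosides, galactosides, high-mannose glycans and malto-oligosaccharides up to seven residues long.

Your construct has two sugar-binding parts, and the slide offers ligands for the one you don't care about. The natural response is to swamp that site with its familiar ligand. But a free competitor can saturate a site in a tube and still lose to tighter partners on a surface, where clustered proteins probably benefit from multiple contacts.

For MBP, the familiar choice is 10 mM maltose. Although that's roughly 10,000 times the Kd, it can leave signals on chains of three or more glucoses, and your lectin would appear to recognise starch.

Use maltotriose, which competes about sixfold better. Preincubate for 15 minutes in PBS, pH 7.4, with 0.1% BSA and 10 mM maltotriose, and bind in the same buffer. Wash twice with 0.01% Tween-20 and once without, keeping 1 mM maltotriose throughout. Confirm that your antibody recognises ligand-bound MBP, then run the tag alone at equal molarity: its maltodextrin spots should appear without competitor and vanish with it. Maltotriose may also inhibit a glucan-binding lectin, so change the tag if you need to rule that specificity out.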